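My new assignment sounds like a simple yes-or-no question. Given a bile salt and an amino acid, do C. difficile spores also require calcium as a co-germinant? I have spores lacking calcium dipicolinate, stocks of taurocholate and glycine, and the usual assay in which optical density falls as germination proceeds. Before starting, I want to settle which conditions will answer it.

I need to decide what "without calcium" should mean. As the sole co-germinant, calcium works at a few millimolar. Roughly a thousandfold less appears necessary for germination to proceed at all, probably as a cofactor. If I strip out everything, I could mistake failure of that machinery for a missing signal.

So my negative condition keeps its background calcium. It gets regular buffer, no EGTA, no resin, and the label "no added calcium." Its partner gets millimolar CaCl2. Germination in both would mean the signal is optional, without establishing calcium independence. These spores respond weakly to glycine, so I'll use 50 mM and verify shallow curves by pro-SleC cleavage.

The trace requirement is a second experiment. I'll step EGTA from zero to 50 µM, with close spacing at 2–10 µM, and take the first dose that nearly abolishes germination. Then I'll compare untreated wells with EGTA only, equimolar calcium only, and the combination. I'm looking for inhibition, at least partial recovery, and no stimulation from calcium itself. Even that is indirect evidence, because EGTA binds more than calcium.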